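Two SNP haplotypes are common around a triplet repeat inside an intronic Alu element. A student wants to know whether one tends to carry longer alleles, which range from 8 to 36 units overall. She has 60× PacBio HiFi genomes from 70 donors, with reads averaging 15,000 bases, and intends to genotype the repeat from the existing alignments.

A read sizes an allele only if it covers the repeat, L, and two flanks, F. With depth C and read length R, random read starts give about (C/2) × (R − L − 2F)/R spanning reads per allele. For 150-base reads, longer alleles leave very few, and Alu flanks reduce them further, making long-read amplicons necessary.

Here, however, R is 15,000. Taking L as 125, including adjacent homopolymer, and F as 500 gives about 28 reads anchored beyond the Alu. She can run TRGT on her alignments and compare haplotypes as planned.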